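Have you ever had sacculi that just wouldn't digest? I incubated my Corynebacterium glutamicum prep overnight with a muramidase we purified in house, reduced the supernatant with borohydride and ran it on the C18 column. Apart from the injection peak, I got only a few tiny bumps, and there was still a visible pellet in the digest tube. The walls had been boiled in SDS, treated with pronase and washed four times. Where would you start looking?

I'd start with the arabinogalactan and mycolic acids, which are covalently attached to Corynebacterium peptidoglycan, survive SDS and pronase, and can obstruct muramidases. Next I'd suspect the enzyme, then residual SDS.

To separate these, digest your walls and Micrococcus walls with your enzyme and with mutanolysin (about 100 µg/mL, pH 6, overnight at 37°C), watching turbidity. If both clear only Micrococcus, blame your walls. If yours fails on both, check its buffer and try its source strain's walls before repurifying. If spiking in your prep stops Micrococcus clearing, wash out SDS with warm water.

To strip the walls, remove mycolates with 0.5% KOH in methanol at 37°C for about four days, wash with solvent, then release arabinogalactan with 0.05 M sulfuric acid at 37°C for about five days. Wash to neutrality, sonicate, and redigest with mutanolysin plus lysozyme. Keep some walls unstripped and test your own enzyme on both, since some muramidases need the attached polymers.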